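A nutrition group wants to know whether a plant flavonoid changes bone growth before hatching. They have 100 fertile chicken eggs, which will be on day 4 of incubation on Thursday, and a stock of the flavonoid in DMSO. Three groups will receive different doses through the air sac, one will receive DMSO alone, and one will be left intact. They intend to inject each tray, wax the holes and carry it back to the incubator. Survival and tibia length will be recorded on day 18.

Waxing the holes after injecting a tray leaves the first eggs standing blunt end up for minutes with DMSO inside them. Follow one such egg to see why that matters.

The early embryo floats uppermost on the yolk. In an upright egg, it therefore lies just beneath the air sac, where the concentrated solvent lands. Tipping the egg onto its side moves the embryo away. This probably explains reports that even a few minutes upright increases mortality.

If a tray holds N eggs and each injection takes t seconds, egg i waits (N − i) × t seconds before waxing even starts. With twenty eggs at fifteen seconds each, the first waits nearly five minutes. Deaths can then reflect waiting as well as dose. Equal waits would still endanger every group, so the wait must shrink to seconds, which means finishing one egg at a time.

1. Incubate the eggs horizontally at 37.5°C and 60% humidity. Candle them, mark the air sacs, randomise viable eggs and interleave treatments.
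2. Set out labels, molten paraffin, a horizontal rack and solutions. Concentration in µg/µl is dose in µg/g × egg mass in g ÷ 20 µl.
3. Disinfect and drill one blunt end, then deposit 20 µl on the inner shell membrane without piercing it.
4. **Seal that egg and lay it down immediately, before writing anything or touching another.**
5. Continue incubation horizontally in random positions, turning every six hours.

The penalty and its mechanism lack controlled confirmation, so first compare DMSO-injected and intact eggs in a pilot. If vehicle losses by day 18 greatly exceed one in ten, examine time upright and membrane damage, then try less volume. Should the bones appear unaffected, measure the flavonoid in a few embryos per dose before calling it inactive.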